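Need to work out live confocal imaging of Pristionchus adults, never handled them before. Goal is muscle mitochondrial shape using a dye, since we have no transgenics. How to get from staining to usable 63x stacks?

I'd start with overnight feeding of MitoTracker Red CMXRos, followed by a spell on clean food and mounting in levamisole. These are C. elegans starting conditions, so try 1, 2.5 and 5 µM on the first run. Pristionchus pacificus grows on NGM with OP50 at 20°C and is picked the same way, with a generation of about four days.

Make a 1 mM stock in DMSO, dilute it into a thick OP50 suspension, and dry about 100 µl onto each small plate. Add 30 J4 larvae (the L4 equivalent) and leave them overnight in the dark. Move the young adults to ordinary seeded plates for one to two hours to clear dye from the gut. Keep them fed and matched in age, since starvation and aging both fragment mitochondria.

Mount about ten on a fresh 3 to 5% agarose pad in 5 µl of 5 mM levamisole in M9, under a #1.5 coverslip secured with VALAP. If they keep moving, use 10% agarose with 0.1 µm polystyrene beads. Avoid azide, which disrupts mitochondria, and finish each slide within 30 minutes.

At 63x, excite at 561 nm and collect roughly 580 to 650 nm, with a 1 Airy unit pinhole, 80 to 100 nm pixels and 0.3 µm steps. Use low power and cover just the body wall muscle nearest the coverslip, usually 3 to 6 µm. Choose the same body region each time, away from bright gut. The dye also labels hypodermis, so look for mitochondria in parallel rows along the muscle fibers, and use the lowest dose that shows them clearly.

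If muscle staining is weak, try soaking for two hours in 5 to 10 µM dye with food. TMRE, starting around 1 µM, is a good alternative, though it washes out faster. Both depend on membrane potential, so dim mitochondria can look falsely fragmented. Staining a C. elegans muscle mitochondrial GFP strain on a separate plate helps you learn the pattern and check for dye damage.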